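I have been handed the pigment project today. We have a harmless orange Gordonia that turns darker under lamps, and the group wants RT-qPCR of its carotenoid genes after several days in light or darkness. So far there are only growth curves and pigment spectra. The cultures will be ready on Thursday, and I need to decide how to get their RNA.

My instinct is to attack that mycolic acid coat with steel beads, but I would probably shred whatever RNA came out. Lysozyme should work if I use far more than usual. I will give each 10 mg pellet 100 µL at 40 mg/mL, with no detergent, for sixty minutes at 37 °C. Then I need a silica column kit, because following the enzyme with TRIzol rarely leaves intact RNA. I cannot assume our strain behaves like others, so I will extract a spare culture first and look for crisp ribosomal bands.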